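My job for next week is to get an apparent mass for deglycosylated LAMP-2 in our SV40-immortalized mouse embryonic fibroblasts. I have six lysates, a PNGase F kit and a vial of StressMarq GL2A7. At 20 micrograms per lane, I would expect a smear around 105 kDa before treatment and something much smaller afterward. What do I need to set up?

I'll start with where to look. Roughly 390 mature residues at 0.11 kDa each makes about 43 kDa, and leftover O-glycans would add a little.

The antibody is my weak point, though. In these cells GL2A7 goes blank after PNGase F, and I couldn't get a mass from that or even call the digestion complete. Since labs don't all see the same thing, I should find out what happens at my bench.

One lysate will do. I need a digested aliquot and a twin that gets the same heating and incubation without enzyme. I'll probe both with GL2A7, and with C54H11 to see LAMP-1 move. An empty twin or no shifted LAMP-1 would send me back to my technique, while a LAMP-2 core band would let me carry on.

What if only the digested LAMP-2 disappears? Then I'd try an isoform-matched tail antibody validated on deglycosylated mouse LAMP-2, without counting on a rescue, because the stripped protein might be degrading or aggregating.

I'll run the pair on Monday and leave the other five lysates frozen.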